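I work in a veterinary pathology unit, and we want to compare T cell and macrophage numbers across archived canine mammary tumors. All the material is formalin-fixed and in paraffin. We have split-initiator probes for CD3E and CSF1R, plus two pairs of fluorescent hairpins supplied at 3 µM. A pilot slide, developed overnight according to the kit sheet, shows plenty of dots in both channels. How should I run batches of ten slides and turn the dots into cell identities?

Each true dot forms when a probe pair binds RNA and starts a chain of fluorescent hairpins. Overnight at the usual 60 nM, however, surplus hairpins can also give signal without a target, probably by sticking or self-polymerizing. Tumor cells could then be scored as immune cells. A shorter reaction sacrifices brightness that you need in autofluorescent blocks, so the main change to try is tenfold less hairpin, still overnight.

1. Hybridize and wash the probes as before.
2. Calculate each stock volume as final concentration times final volume divided by stock concentration. For ten slides at 6 nM, you need 2 µL of each of the four hairpins and 992 µL of amplification buffer.
3. Heat the hairpins in separate tubes at 95 °C for 90 seconds. Let them cool in the dark at room temperature for 30 minutes while the sections equilibrate in amplification buffer.
4. Mix the hairpins into the buffer, add 100 µL per slide, and coverslip. Leave for 12 to 16 hours in darkness at room temperature.
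5. Wash for 5, 15, 15 and 5 minutes in 5× SSC with 0.1% Tween 20. Stain nuclei, quench autofluorescence and mount.
6. Exclude cells that glow in a dye-free channel, and count dots within expanded nuclear outlines. Put each marker's cutoff at the upper tail of its count distribution. Check in the images that positive cells have plausible shapes and that double positives are rare.

Before committing the archive, run neighboring sections at 6, 20 and 60 nM, each with a no-probe partner, and add a hairpin-free section to reveal autofluorescence. Adopt the lowest level that retains known positive cells. This matters because the benefit of 6 nM comes from one laboratory's work on human material, and its size is unmeasured. Use the counts for cell identity only, since they are not validated as molecule numbers.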